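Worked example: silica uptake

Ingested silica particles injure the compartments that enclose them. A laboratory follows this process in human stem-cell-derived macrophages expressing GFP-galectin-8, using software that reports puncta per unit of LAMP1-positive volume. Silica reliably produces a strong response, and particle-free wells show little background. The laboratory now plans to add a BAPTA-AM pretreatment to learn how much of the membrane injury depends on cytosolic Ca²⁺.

The essential change is to immunostain the reporter cells for endogenous galectin-3 and base the comparison on that channel. Galectin-8 can need a local Ca²⁺ leak to summon it to a lesion, so a chelated cell may have torn membranes and almost no GFP puncta. Galectin-3 still reaches such membranes. Strong GFP responses without chelator do not validate the reporter with it, and dividing by LAMP1 volume cannot restore missing events.

First, titrate silica and exposure time until galectin-3 labelling in vehicle-treated cells is distinct but below its plateau. Next, set up six conditions: vehicle, BAPTA-AM and an equal concentration of the slower chelator EGTA-AM, each with and without silica.

Acquire GFP, galectin-3 and LAMP1 in the same cells. Detect objects in each channel on its own, never through a GFP mask, and tally both single-positive classes and the double positives.

For each cell, add the galectin-3-only and double-positive compartments to obtain D. If treatment changes compartment numbers, divide by the total number of compartments. Within each pretreatment and independent experiment, compute ΔD = mean D(silica) − mean D(no silica). Compare these values with pairing by experiment. Tabulate galectin-8 counts separately, along with the proportion of galectin-3-positive compartments showing GFP.

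Finally, interpret the pattern. If GFP disappears while ΔD holds or grows, suspect a recruitment defect. Preserved GFP recruitment with EGTA-AM points towards fast, local Ca²⁺ signals, although it does not exclude off-target effects. If both markers decline, verify protection by release of preloaded dextran. That assay is also needed for small lesions, which galectin-3 can miss because it prefers extensive damage.

The dependence is known from endogenous galectin-8 at bacterially damaged phagosomes. It is unproven for silica or overexpressed reporters, so the co-stain also tests whether it applies here.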